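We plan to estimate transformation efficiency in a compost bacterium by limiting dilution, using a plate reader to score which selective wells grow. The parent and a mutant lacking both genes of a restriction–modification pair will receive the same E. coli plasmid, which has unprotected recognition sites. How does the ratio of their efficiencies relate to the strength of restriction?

Wells grow when plasmid enters cells and survives. With equal uptake U, the parent's efficiency is U/R, where R is fold restriction. Losing the methyltransferase can derepress a methylation-dependent nuclease of strength S, giving the mutant U/S. Their ratio is then R/S.

Self-derived plasmid escapes that nuclease, so compare it in the mutant with equal amounts from the parent and E. coli. If it clearly beats parental plasmid, suspect this barrier and test whether restoring the methyltransferase relieves it.

Preserving methylation keeps S at one. To obtain R, delete only the endonuclease and divide that strain's efficiency by the parent's.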